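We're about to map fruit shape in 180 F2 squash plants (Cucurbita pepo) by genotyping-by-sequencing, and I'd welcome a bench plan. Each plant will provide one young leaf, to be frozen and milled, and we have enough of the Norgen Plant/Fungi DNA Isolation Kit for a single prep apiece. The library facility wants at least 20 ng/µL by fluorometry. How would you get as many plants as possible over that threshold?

Leave your heating block switched off. The kit's regular 65°C lysis recovers only about a third as much DNA from young squash leaves as room temperature does, which could put usable plants below your cutoff.

Weigh out the frozen powder, add the lysis reagents in their normal amounts, and mix well. Let the tubes stand at about 25°C for 10 minutes. Complete the purification as directed, with your usual elution volume so that the extra DNA raises the concentration, and then quantify. Use this unheated lysis for the whole F2 population.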